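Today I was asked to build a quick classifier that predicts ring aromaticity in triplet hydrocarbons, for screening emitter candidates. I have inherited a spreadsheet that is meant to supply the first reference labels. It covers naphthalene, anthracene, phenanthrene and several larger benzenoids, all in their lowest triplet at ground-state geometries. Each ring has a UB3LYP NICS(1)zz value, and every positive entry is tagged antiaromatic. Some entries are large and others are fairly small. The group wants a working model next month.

The model will learn whatever errors the labels contain, so I need to start with those small positive entries. In small acene triplets, UB3LYP exaggerates NICS(1)zz by around 10–30 ppm against full π-space CASSCF. Strongly antiaromatic rings keep their label, but an entry near +10 ppm could belong to a nonaromatic ring. Filtering for ⟨S²⟩ near 2 would not catch this.

My main job is therefore to recompute. For molecules with up to fourteen π electrons, I can run state-optimized CASSCF-GIAO in Dalton with 6-311G(d), keeping the geometries and making the entire valence π space active. I will identify each triplet by symmetry and leading configurations, because the CASSCF energy order can mislead me.

I will place probes 1 Å above the ring centers, set z normal to the rings, and take −σzz from the orbital contribution alone. I need three classes: aromatic for clearly negative values, antiaromatic for clearly positive ones, and nonaromatic within a few ppm of zero.

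Where CASSCF is too expensive, I will pair UB3LYP with UHF-GIAO in the same basis and geometry, since UHF tends to err in the opposite sense. Matching labels go in. Modest values on opposite sides of zero go in as probably nonaromatic, with both numbers stored. I must not treat those numbers as hard limits.

For each nonaromatic candidate, I will check that isotropic NICS(0) and NICS(1) are also small. NICS(0)zz can remain large, so it gets no vote. Stubborn cases get an isotropic shielding map, where strong antiaromaticity shows as a deshielded interior with weakened bond shielding displaced outward.

Could I just subtract an offset? No, because the error varies between rings and may shrink with molecular size. Evidence beyond the smallest acenes is thin, so phenanthrene will be a useful check of my own. Then I can train, stating that the model covers vertical T1 states and says nothing about excited singlets.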